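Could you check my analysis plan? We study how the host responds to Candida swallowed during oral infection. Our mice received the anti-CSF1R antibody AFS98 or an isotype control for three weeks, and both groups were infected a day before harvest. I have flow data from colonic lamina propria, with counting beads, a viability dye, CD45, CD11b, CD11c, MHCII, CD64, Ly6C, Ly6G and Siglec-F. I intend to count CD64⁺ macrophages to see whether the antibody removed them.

Your plan is sound. It would mislead you in the acutely infected tongue, where about four days of CSF1R blockade removes Langerin⁺ dendritic cells while Langerin⁻ macrophage-like cells stay near control numbers. Those tongue dendritic cells are also CD64-high, so their loss can pass for macrophage depletion.

Your cells come from the colon, however. CD64 is well established there for distinguishing macrophages from conventional dendritic cells, and mature macrophages respond to sustained blockade. Go ahead with the standard analysis.

1. Gate live CD45⁺ singlets, and exclude Ly6G⁺ neutrophils and Siglec-F⁺ eosinophils.
2. Select CD11b⁺CD64⁺ cells, and take the Ly6C⁻MHCII⁺ fraction as mature macrophages. Report Ly6C⁺ monocytes separately.
3. Divide macrophage events by bead events and multiply by the number of beads added. Correct for the fraction of the digest you stained to obtain cells per colon.
4. Compare the two infected groups, treating each mouse as one replicate.

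If the count falls clearly with AFS98, report it as colonic macrophage depletion. You do not need to repeat the experiment with a Langerin stain.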